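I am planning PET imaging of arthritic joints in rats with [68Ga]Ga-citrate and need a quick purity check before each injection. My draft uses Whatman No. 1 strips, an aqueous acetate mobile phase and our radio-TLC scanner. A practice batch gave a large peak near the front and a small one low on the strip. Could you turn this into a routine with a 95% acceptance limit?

Change the strip material to iTLC-SG. With your present combination, unlabelled gallium can form two peaks, around Rf 0.2 and 0.95, and the faster one is counted as citrate. If half of it moved, a 90% pure dose would read 95%. Adjusting the integration windows cannot fix that overlap.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Spot a few microlitres of generator eluate and product on separate iTLC-SG strips, and develop them over 8–10 cm.
3. Require a single eluate peak near Rf 0.1, with nothing at the product position near 0.9.
4. Divide the product scan at about Rf 0.5. After background and decay correction, purity (%) = 100 × upper-region counts / total counts.
5. Run another iTLC-SG strip in acid-citrate-dextrose solution A. Both soluble forms move to the front, so the origin percentage is colloid. Step 4 already counts this as impurity, so do not subtract it again.

Experience with paper varies between laboratories. Running eluate on your Whatman stock will show whether it is affected.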